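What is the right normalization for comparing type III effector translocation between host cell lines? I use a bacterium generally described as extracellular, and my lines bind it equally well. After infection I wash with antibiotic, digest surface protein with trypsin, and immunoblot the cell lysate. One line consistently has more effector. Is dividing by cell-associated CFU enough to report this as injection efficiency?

No, because that count lumps attached bacteria together with internalized ones. Host lines can differ severalfold in uptake even of an "extracellular" species, and trypsin cannot reach effector that internalized bacteria contain or secrete.

Set up slides matching your blot's medium, dose, and timing, plus a time point before cell rounding. Antibody-label the exposed bacteria, then fix, permeabilize, and relabel with a different fluorophore. Any bacterium bearing just the second fluorophore is inside. Include effector and actin stains, and count both populations in around 150 cells per condition over independent experiments.

Now compare the fold difference in your band with the fold differences in internal and external bacteria per cell. If it resembles the internal one, report increased cell-associated effector accompanying increased internalization. Dividing by external bacteria won't rescue an injection claim. If uptake is slight or matched, injection remains a fair reading.

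Recount for each strain or treatment, and check whether host substrate modification agrees with the band. The evidence for this effect is limited and correlative, so there is no standard correction factor to borrow.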